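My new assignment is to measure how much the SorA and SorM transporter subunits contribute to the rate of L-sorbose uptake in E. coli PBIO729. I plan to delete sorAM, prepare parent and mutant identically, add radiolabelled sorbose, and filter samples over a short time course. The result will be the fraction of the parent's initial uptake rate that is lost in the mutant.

I know this strain still grows on 1% sorbose without sorAM. That causes trouble when the mutant is meant to represent cells that cannot use the sugar. For such a control I would delete the reductase gene sorE and allow for the resulting sorbose sensitivity.

My question, though, concerns the transporter subunits themselves. Nothing in the calculation assumes that the mutant takes up no sorbose, and whatever uptake remains is part of the answer. A sorE deletion would leave both subunits in place and would not measure their contribution.

So the ordinary design is right. I will harvest both strains at the same growth stage, wash them, and add the same concentration of labelled sorbose. After subtracting background binding, I will fit the early linear part of each time course and normalise to cell protein. The fraction lost is 1 − (mutant rate / parent rate), estimated from independent cultures. A complemented strain will check that any change comes from the deletion.

I will delete sorAM as planned and report both the lost and the remaining uptake at the concentration assayed.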